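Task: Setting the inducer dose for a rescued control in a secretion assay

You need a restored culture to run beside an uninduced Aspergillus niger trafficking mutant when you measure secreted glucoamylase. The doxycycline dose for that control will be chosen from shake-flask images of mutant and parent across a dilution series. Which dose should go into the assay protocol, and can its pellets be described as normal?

Risk: Selecting on morphology number could give you a barely rescued control, making a reversible secretion defect look permanent. In at least one inducible A. niger strain, flask-grown pellets partly recover without any rise in that score, since the gain from reduced elongation is lost to reduced solidity.

Action: Set diameter, area, aspect ratio and solidity beside the parent's, dose by dose. Start by ordering doses on how nearly diameter, aspect ratio and the pelleted fraction of fungal area match.

If rounder pellets have lower solidity: Look before discarding the dose. Review about 20 well-outlined pellets from each strain at each dose under coded names. Strip the fringe digitally with a fixed setting that leaves the cores whole, then remeasure. Treat the loss as outgrowth, and leave it out of the ranking, if the fringe is more parental and stripping abolishes the loss. Treat a worse fringe or a persisting loss as a defect. Save the images, as this check has not been validated.

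Decision: Use the closest dose without an added edge defect, and label the control partially rescued if its pellets remain more elongated than the parent's.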